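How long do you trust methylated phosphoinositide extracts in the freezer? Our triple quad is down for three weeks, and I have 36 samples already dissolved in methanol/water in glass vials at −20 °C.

I'd expect them to be usable after three weeks. Methylated phosphoinositides are reasonably stable when cold, and internal standards added before extraction should correct for modest losses. The main risks in methanol/water are lipid settling onto the glass, evaporation, and slow hydrolysis or oxidation, so weak PIP3 signals would suffer first.

- Leave them in their present solvent, tightly capped, upright and dark. Replace any pierced septa, and flush with nitrogen or argon if you have to open them.

- Move them to −80 °C if the vials tolerate it and have headspace. Otherwise, use a −20 °C freezer without automatic defrost.

- Before injection, bring them to room temperature while capped, then vortex and sonicate briefly to redissolve the lipid.

When the instrument is back, run a freshly derivatized standard and two stored controls first, so you can tell sample loss from changed instrument sensitivity. Check internal standard areas and the ratio of 38:4 to a more saturated species against earlier runs, since a saturated standard won't correct for oxidation. If those look normal, run all 36 in one randomized batch. If the repair drags much past six weeks, I'd borrow time on another instrument.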